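A high ANGPTL3 result looks, at a glance, like plenty of lipase inhibitor in the blood. Yet this protein inhibits as a bundle of three chains, and routine antibody tests also register the solitary chains that appear to predominate in serum.

A positive qPCR result in mouse thymus cells similarly looks like proof that they make an antigen. It may not be, possibly because the test also picks up RNA copied from the gene's opposite strand. Neither method distinguishes its target from a second source of signal.

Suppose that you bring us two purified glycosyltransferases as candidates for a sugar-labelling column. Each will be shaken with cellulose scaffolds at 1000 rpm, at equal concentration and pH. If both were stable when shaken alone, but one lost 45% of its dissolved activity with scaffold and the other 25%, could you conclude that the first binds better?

Activity loss is equally undiscriminating, and will exaggerate binding wherever another route contributes. Captured enzyme stands where the three-chain bundle and the coding RNA stood, and inactivated enzyme in the liquid is the second source. Your apparent winner could simply be more fragile, and its bound molecules would also look less effective than they are.

We would not accept that ranking yet. Scaffolds can inactivate unbound enzyme during shaking even if it survives shaking alone, enough to roughly double apparent yield and halve apparent effectiveness. Give us each starting solution, each supernatant with its rinses, the loaded scaffolds, and a blank of buffer shaken with scaffold. We will check for precipitate and measure both protein and activity. Compare binding by the percentage of protein removed, and calculate effectiveness as scaffold activity ÷ (protein removed × initial specific activity).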